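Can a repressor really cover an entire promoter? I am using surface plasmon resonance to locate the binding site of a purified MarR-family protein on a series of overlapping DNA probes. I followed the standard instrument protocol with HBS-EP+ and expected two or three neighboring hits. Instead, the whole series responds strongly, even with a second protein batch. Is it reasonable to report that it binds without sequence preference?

**Best answer:** Neither conclusion follows yet. Does your protein contain any cysteine? HBS-EP+ provides no reducing agent, and an oxidized MarR protein with just one per monomer can respond strongly across a promoter despite having a specific operator. The likely cause is disulfide bonding between dimers, which puts more mass on the chip per binding event. Two batches can oxidize in the same way.

If cysteine is present, treat the protein with reductant and repeat your run with freshly added 1 mM DTT in the running buffer and every dilution. Hold all other conditions fixed. A pattern that shrinks to a few probes points to oxidation, and truncating those probes will locate the site.

Do this before using less protein, more salt or competitor DNA. None of those breaks disulfides, and each can suppress a weak specific interaction. For future cysteine-containing regulators, start with DTT.

The mechanism is inferred and its prevalence is unknown, so look for larger species that disappear on reduction using mass photometry. Cysteine-free protein, or an unchanged result, should send you toward electrostatics, aggregation or surface binding.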